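Dear student,

When does nothing mean no? E. coli mutants that resist sulfonamides grow so sluggishly under the drug that their colonies are missing at the customary two-day inspection. Only by keeping the plates for about a week do you find them.

Mouse granulocyte-monocyte progenitors likewise yield few dendritic cells at one week and peak after two, probably because they pass through several intermediate stages. Both schedules were made for faster cases, as yours may be.

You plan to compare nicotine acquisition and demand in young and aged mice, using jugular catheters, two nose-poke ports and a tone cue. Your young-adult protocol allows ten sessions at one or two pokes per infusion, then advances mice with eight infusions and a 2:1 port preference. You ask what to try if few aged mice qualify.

A borrowed deadline turns any extra delay into apparent incapacity. Session ten is your early harvest, and you could wrongly decide that ageing abolishes nicotine reinforcement. Rats with substantial intake sometimes discriminate only during escalation, probably because accuracy matters little while infusions are cheap. For aged mice I can only suspect this, and the check involves higher ratios as well as patience.

Before changing the dose, see which criterion they miss. Include concurrent saline controls at each age, and substitute the upper 95% confidence limit of their mean infusions for eight. Mice below it remain non-acquirers. At both ages, escalate those above it that lack only preference, and count them as late acquirers if they reach 2:1 over a window fixed in advance. If discrimination is merely delayed, including them should reduce the age gap.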